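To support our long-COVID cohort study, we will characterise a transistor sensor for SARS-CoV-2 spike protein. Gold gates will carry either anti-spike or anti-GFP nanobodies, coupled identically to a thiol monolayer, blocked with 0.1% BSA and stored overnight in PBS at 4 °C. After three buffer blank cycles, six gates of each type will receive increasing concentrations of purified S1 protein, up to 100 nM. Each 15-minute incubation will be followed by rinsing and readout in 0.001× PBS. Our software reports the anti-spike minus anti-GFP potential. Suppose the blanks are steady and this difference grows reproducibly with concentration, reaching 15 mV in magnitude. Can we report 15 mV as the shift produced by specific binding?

I first want to know whether 15 mV is physically reasonable. In 0.001× PBS the Debye length is about 24 nm, so S1 bound to a nanobody lies within sensing range. Such dilute buffer is sensitive to rinse carryover, but steady blanks argue against carryover or drift generating the difference, and reproducibility across six gates of each type rules out one odd electrode.

How much protein would it take? Assuming an interfacial capacitance near 2 µF/cm², 15 mV corresponds to about 2 × 10¹¹ elementary charges per cm². If each S1 contributes around five, I need 4 × 10¹⁰ molecules per cm², only a few percent of a protein monolayer. These are rough guesses, but specific capture could easily supply that.

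So could nonspecific adsorption. At 100 nM, S1 is roughly 10 µg/mL, and repeated 15-minute exposures could leave a few percent coverage even on a blocked surface, or displace some charged BSA. Either effect would grow reproducibly with concentration and be absent from buffer blanks.

The anti-GFP gate should subtract this, provided both surfaces behave alike. Identical coupling helps, but different nanobodies can differ in charge, packing and retained BSA. How much that matters depends on the size of the background, which the software hides. Shifts of 16 mV on anti-spike and 1 mV on anti-GFP would be convincing. Shifts of 65 and 50 mV could reflect a 30% mismatch in fouling, while 0 and −15 mV would mean that the control produced everything. All three give the same output.

From the difference alone, I run a real risk of crediting specific binding with a background response. I would export the two potentials separately, each against its own baseline, and call the shift specific only if the anti-spike gates carry it while the anti-GFP gates stay nearly flat. Until then, I would report a 15 mV differential response.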